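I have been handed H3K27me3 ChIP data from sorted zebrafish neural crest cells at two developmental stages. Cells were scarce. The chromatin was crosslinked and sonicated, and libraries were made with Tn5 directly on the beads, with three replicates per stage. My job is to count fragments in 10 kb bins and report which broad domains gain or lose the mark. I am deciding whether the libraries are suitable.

I would worry about this preparation if I had to locate a factor from strand-specific 5′ ends. On-bead tagmentation can favor long fragments and scatter both strands' ends to either side of a site, so that job calls for adapters ligated to the sonicated ends. My measurement, however, is a count per 10 kb bin. It makes no use of strand separation, and a spread of a few hundred bases is small at that scale. Tagmentation was a reasonable choice for scarce cells. I will keep these libraries, count fragments and compare the stages as usual.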